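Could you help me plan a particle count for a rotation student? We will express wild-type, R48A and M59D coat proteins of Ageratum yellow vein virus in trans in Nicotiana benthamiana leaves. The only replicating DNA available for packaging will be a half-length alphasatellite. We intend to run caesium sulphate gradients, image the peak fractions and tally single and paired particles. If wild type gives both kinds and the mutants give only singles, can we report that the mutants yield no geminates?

The usual approach is to find the particle band and count pairs as geminates, and it goes wrong when coat protein is supplied in trans with a full-length replicon. In those leaves, R48A and M59D band like wild type and make abundant doubles, which are two adjacent isometric shells, with no detectable geminates.

Your DNA is a half-length alphasatellite. With it, these mutants give only single shells, while wild type gives singles and true geminates. Whatever produces the misleading pairs with full-length DNA, they are absent here, so your tally answers the question.

1. Harvest the three sets of leaves at the same age and extract them in the same way.
2. Run the caesium sulphate gradients and collect the peak coat protein fractions from each.
3. Dialyse those fractions to remove the salt.
4. Put 10 μL of each on a glow-discharged formvar/carbon grid and leave it for 5 minutes.
5. Wash on water three times, for 15–20 seconds each. Stain with 2% uranyl acetate for 15 seconds, then blot and air dry.
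6. Take electron micrographs across each grid, and have the student record every intact particle as single or paired.
7. For each protein, divide the number of pairs by the sum of singles and pairs, counting a pair as one particle. Give the total counted beside that fraction.

Expect a mixture of singles and pairs from wild type, and singles alone from both mutants. Go ahead with the count as you have designed it, and report that result as showing that R48A and M59D form single shells but yield no detectable geminates with alphasatellite DNA.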